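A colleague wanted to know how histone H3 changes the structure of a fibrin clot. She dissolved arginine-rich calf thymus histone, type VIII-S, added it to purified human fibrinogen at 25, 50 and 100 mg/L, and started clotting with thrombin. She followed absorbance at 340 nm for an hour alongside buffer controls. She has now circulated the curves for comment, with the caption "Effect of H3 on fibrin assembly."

The caption needs changing. Despite its traditional description, type VIII-S is likely to be mostly H4 and H2 variants, with little H3. She should write "mixed core histones," keep the doses in mg/L, and give the lot number. A claim about H3 requires repeating the experiment with recombinant or individually purified H3. Because the composition evidence comes from one laboratory, she should check her powder by tryptic LC-MS/MS, backed by a gel or immunoblot against purified standards. Her curves cannot identify it, since this fraction's effects on turbidity and fiber thickness are inconsistent.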